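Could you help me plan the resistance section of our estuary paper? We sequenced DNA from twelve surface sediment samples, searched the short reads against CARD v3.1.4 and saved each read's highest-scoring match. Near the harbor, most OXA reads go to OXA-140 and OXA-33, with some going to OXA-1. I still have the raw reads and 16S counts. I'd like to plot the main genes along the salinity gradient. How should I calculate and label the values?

You may have only one gene to plot. In your release, OXA-140 (705 bp) and OXA-33 (768 bp) are exact partial copies of OXA-4 (831 bp). That makes OXA-4 your candidate, even if it barely appears in the table. OXA-1 is better known, but reads from shared regions cannot establish its presence.

Start by aligning your hit references with the entire OXA-1 family. Fold each contained entry into its full-length allele, keeping every allele that contains it under consideration. Then rerun the search with ties saved to see what fraction of reads is ambiguous.

Next, assemble each sediment sample and predict genes. Look for a complete gene that distinguishes OXA-4, checking reference coverage and runners-up because the fragments can match perfectly too. Map reads back as nucleotides, looking for even depth and any minority bases at distinguishing sites. Keep supported variants separate.

If OXA-4 holds up, count each read once and plot (gene reads / 831) / (16S reads / 16S length). Label it "OXA-4, OXA-1 family" and list the merged names in the caption.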